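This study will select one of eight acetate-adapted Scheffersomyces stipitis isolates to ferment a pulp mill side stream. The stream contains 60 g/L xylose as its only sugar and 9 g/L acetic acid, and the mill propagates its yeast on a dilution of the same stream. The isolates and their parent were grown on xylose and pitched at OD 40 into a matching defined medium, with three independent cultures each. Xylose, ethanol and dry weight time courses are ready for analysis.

A quick ranking by final xylose concentration would tie all cultures that finished and flatter those that contained more biomass. We will therefore calculate specific uptake as q = xylose decrease / (elapsed time × mean dry weight concentration), over a shared interval from pitching to the last sample at which every culture still has xylose.

The inoculum sugar can alter rankings when production cells consume glucose first and must then induce xylose metabolism under acid stress. Such a process would call for both glucose-grown and xylose-grown inocula. At this mill, xylose is the only sugar in both propagation and fermentation, so the cells arrive induced and never make that transition. The existing cultures represent the process, and no glucose preculture will be added.

We will express each isolate's mean q relative to the parent, with a confidence interval based on the independent cultures, and report a single ranking alongside ethanol yields. The leading isolates will then be run in the actual side stream, where volumetric rate will also be assessed to catch any that grow poorly.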